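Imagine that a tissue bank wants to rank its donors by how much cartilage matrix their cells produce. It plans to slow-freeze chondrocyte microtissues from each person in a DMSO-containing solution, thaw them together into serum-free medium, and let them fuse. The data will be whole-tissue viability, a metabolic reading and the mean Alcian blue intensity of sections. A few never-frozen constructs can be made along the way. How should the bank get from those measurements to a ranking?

Begin with what mean intensity contains. If joints occupy a fraction f of a section, then mean intensity = (1 − f) × interior intensity + f × joint intensity. A fair ranking needs both intensities to reflect the donor.

Thawing directly into serum-free medium disturbs both. Chondrocyte constructs stain less overall, and their joints become glycosaminoglycan-poor seams that never remodel in culture. Identical handling does not ensure an identical loss for each donor, so the ranking could partly measure tolerance of the thaw.

Viability cannot correct for this. The transfer kills cells at the surface, and the surviving interior holds the total fairly high. Yet surfaces are exactly what meet during fusion, which makes enclosed dead cells the leading explanation for the seams. The deaths themselves could come either from membranes bursting as outside protein suddenly drops or from toxic DMSO carried over, with neither the clear favourite. A procedure that removes DMSO while lowering protein gradually covers both:

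1. Thaw at 37 °C, with every solution prewarmed to match.
2. For each 1 mL vial, wash with 10 mL of DMSO-free medium made up with 90% fetal bovine serum.
3. Lower the serum to 50% for five minutes and to 10% for five minutes.
4. Wash into serum-free chondrogenic medium. Nearly all cells now survive, and later staining improves.
5. Map any remaining death by confocal live/dead imaging against an ethanol-killed sample.
6. Fuse for fourteen days at 2% oxygen, since 20% lightens the joints even without freezing.
7. Measure joints and interiors separately, using the never-frozen constructs as the reference.

The early metabolic reading is a poor basis for ranking, as it often stays depressed after washing and confounds cell number with activity. The bank should give every donor's tissue the same graded washes and rank on the staining of those constructs.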